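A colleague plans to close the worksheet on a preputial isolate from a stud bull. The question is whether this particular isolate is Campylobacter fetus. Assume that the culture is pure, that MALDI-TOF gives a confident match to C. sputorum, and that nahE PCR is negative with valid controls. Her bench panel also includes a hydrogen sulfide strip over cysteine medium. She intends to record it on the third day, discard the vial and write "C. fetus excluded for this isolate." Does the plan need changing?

The plan is sound. The one step a reviewer might query is discarding the vial on day three, because doing so can produce a wrong biovar in C. fetus subsp. venerealis. Some isolates of its biovar intermedius are strip-negative at that point and get recorded as biovar venerealis. Where that distinction is at stake, the work runs as follows.

First, establish the subspecies by requiring both nahE and ISCfe1, preferably using ISC2 primers for the latter. Glycine tolerance can misassign the subspecies, and ISCfe1 alone is insufficient because the ISC2 primers are known to amplify a strain of C. hyointestinalis too.

Second, incubate the test vials for five days beside an uninoculated vial, a biovar venerealis strain and an intermedius strain known to produce hydrogen sulfide. Of these three controls, only the last should blacken its lead acetate strip. Any other pattern calls for a check of purity and reagents.

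Third, look again on day five at every strip that was negative at 72 hours. This recovers most of the overlooked intermedius isolates, and a positive at either reading is reported as intermedius.

Finally, run L-cysteine transporter PCR on whatever remains negative. A 310 bp product is reported as biovar venerealis. A 714 bp product favours intermedius and is reported together with the negative strip.

Her isolate leaves this scheme at the first step. It lacks nahE, the species marker for C. fetus, and MALDI-TOF independently places it in C. sputorum. There is consequently no C. fetus biovar to assign, and no colour the strip might take on any day would change the species. Her wording is also properly confined to the isolate she tested.

She should record the strip on schedule, discard the vial and report C. sputorum, with C. fetus excluded for this isolate.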